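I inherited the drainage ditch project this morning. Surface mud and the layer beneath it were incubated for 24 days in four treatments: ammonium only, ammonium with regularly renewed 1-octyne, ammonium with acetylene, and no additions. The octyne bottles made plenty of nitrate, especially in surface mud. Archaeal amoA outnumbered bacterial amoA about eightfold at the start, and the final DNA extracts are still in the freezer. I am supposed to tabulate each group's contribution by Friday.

A rushed table would credit archaea with nitrate that bacteria may have made despite the octyne. It could also present weaker inhibition in surface mud as an archaeal preference for that layer. The eightfold excess cannot reassure me, because abundant archaea may oxidize very little ammonia.

My first job is therefore to run both amoA assays on the final extracts. If bacteria multiplied in the octyne bottles, I will treat inhibition as incomplete, assuming they need ammonia oxidation to grow. If archaea grew equally well under acetylene, their growth probably says little about nitrification.

Should bacteria have escaped, I will fit nitrate and cell numbers across all four treatments, one layer at a time. Each group's rate will be its cell density times a per-cell Monod rate, with growth proportional to that rate, less decay. Under octyne, the bacterial rate gets a fitted multiplier for surviving activity. The integrated control rates then supply my table.

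If I cannot finish by Friday, I will label the column "octyne-resistant nitrification" and explain that bacteria may contribute.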